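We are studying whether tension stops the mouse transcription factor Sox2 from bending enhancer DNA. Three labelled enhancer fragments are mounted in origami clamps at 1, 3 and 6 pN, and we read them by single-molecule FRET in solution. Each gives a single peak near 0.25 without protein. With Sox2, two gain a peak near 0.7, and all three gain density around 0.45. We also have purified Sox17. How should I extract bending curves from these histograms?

Your most useful next measurement is Sox2 on the same labelled fragments without origami. Some intermediate FRET density appears only when protein and carrier are both present, so your clean blanks do not establish that everything new is bent DNA.

1. Run each fragment as a free duplex and on origami, with and without Sox2, keeping buffer, concentrations and burst selection the same. Repeat with Sox17. Take the unbent and bent positions for each pairing from its duplex.

2. Add clamps whose spring strand has been cut. These retain the carrier while removing the load.

3. Follow the density near 0.45 through the series. Call it background only if the duplexes lack it and the origami samples retain it across fragments, proteins and forces, including zero. If it occurs on a duplex or varies systematically with force or protein, leave its area free. Consider dye effects, a real state, or exchange on the timescale of a burst or faster.

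4. Pay particular attention to the third fragment. Its real bent peak might lie near 0.45, which its duplex will reveal. Keep such a peak, and report greater uncertainty if background overlaps it.

5. Where background is established, fit blanks with one Gaussian and protein samples with unbent, bent and fixed-area middle Gaussians. Choose that area from normalised histograms with clearly separated outer peaks. Dropping the component can distort those peaks, while floating it can absorb real signal.

6. Plot f = A_bent/(A_bent + A_unbent) against force. Counting a background share m as bent would add m(1 − f), making Sox2 seem more resistant to tension than it is.

7. Confirm that one area gives acceptable residuals throughout, then refit with plausible higher and lower values.

Report the component with its controls, without calling it a bending state. Its origin is unknown, so its presence and size must be established on your clamps.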